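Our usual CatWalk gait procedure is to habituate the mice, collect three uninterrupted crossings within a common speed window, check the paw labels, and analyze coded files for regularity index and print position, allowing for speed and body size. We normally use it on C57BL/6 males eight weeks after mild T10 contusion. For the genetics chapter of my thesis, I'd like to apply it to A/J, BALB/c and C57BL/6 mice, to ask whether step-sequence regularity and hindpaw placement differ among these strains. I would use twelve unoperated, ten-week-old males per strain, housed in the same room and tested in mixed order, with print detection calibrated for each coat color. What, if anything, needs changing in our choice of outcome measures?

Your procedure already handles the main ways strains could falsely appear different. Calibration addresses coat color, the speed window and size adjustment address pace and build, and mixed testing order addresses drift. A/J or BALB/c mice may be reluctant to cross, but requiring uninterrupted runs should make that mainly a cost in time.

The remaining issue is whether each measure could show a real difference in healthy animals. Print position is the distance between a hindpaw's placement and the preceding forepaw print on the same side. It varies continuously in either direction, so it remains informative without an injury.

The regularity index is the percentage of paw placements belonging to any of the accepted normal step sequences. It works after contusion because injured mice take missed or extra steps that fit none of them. Nothing in that calculation requires an injury, though. If one strain naturally takes more out-of-sequence steps, the index will fall for the same reason, and that is exactly the trait you say you want to compare. I can't work out from your C57BL/6 experience where the other two strains will land. Only recording them can tell you that.

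Suppose one of them turns out to step very irregularly or to place its hindpaws far from its forepaw prints. That would be awkward in a contusion experiment, where you would need to detect further deterioration from an already poor starting point. Your thirty-six mice have no surgery, so there is no lesion effect to hide, and the odd starting point would itself be the result for your genetics chapter. Because you check paw labels and accept only uninterrupted runs at comparable speeds, you would have good grounds to believe it. If the strains instead score alike, you can report that with confidence intervals.

I would keep both regularity index and print position and run the procedure as you describe. Just present any differences as strain characteristics, without treating departure from C57BL/6 values as evidence of damage.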